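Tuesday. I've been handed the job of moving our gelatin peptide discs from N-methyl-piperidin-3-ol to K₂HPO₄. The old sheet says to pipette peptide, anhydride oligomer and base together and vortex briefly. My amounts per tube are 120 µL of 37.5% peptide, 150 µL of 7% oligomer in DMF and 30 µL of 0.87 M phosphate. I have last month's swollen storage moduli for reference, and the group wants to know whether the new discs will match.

I can't just swap bottles. Phosphate this strong will form a precipitate in the peptide, and with oligomer already there I'd be cross-linking a suspension. I'd get soft, irregular discs and wrongly reject the base.

The solid does redissolve, so I'll mix just the peptide and phosphate for a good 30 s, longer if any haze lingers. Once the tube is clear, I'll add the oligomer, vortex for 5 s and cast straight away. The evidence for this is slim, so I'll run fresh organic-base discs alongside.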